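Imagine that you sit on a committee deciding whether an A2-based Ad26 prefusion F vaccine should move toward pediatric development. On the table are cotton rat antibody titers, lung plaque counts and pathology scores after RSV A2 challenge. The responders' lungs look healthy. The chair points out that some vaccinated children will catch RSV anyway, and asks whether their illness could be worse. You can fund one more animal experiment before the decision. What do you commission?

Most people order tenfold more A2. But responders almost all remain protected, and background alveolitis tends to climb. Your decision needs animals with antibodies and replicating lung virus together. To get them, pair RSV B Wash 18537, at the usual 10⁵ pfu, with barely seroconverting vaccine doses of 2×10⁵ to 6×10⁵ particles. You need both changes, because higher doses cross-protect. Pilot that window, which rests on one vaccine, and compare the seropositive, infected animals separately with your controls. Their lungs can inform your vote, although they cannot guarantee infant safety.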